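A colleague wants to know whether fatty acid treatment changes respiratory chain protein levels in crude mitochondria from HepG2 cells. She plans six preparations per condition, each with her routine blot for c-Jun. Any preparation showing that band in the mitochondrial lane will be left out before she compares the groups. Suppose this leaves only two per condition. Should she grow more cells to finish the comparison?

My review is that her exclusion rule needs replacing first. Both c-Jun and Jun-D are mitochondrial as well as nuclear in HepG2 cells, so the rule risks throwing away sound replicates. She should remove Jun from her purity criteria and reprobe all twelve sets of fractions, using histone H3 to reveal chromatin carryover and VDAC1 to identify mitochondria. Every preparation with strong nuclear H3 and a VDAC1-positive, H3-negative mitochondrial lane should go back into the treatment comparison, including those with c-Jun bands.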